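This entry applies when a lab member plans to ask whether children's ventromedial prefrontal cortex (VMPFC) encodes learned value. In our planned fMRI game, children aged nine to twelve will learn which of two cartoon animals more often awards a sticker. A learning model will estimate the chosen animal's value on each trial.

1. Collect confidence before each outcome. In young adults learning from monetary gains and losses, ratings predict VMPFC viewing activity better than fitted value. Should children prove similar, a value-only analysis would mislead.
2. Z-score both variables within child and run, making their coefficients comparable.
3. Let both modulate one viewing regressor, with orthogonalisation off, so neither receives the shared variance by default.
4. Test both in an independent VMPFC mask. A null result does not exclude value coding, so report value beyond confidence when it survives and otherwise withhold that claim.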